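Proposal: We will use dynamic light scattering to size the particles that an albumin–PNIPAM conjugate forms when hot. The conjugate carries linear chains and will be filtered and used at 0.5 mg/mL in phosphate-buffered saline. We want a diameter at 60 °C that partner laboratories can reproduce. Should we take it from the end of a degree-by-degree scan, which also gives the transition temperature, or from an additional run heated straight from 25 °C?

Review: The objects you intend to measure are created during the measurement, so the temperature programme is part of their preparation. Structures that assemble at a transition can become stuck at whatever size they first reach. A quick crossing may start many at once, leaving less material for each.

That explanation is tentative, but protein–PNIPAM conjugates in this buffer do give smaller particles when heated faster. Your scan would yield a comparatively large diameter, and a partner with a quicker instrument might conclude that the batches differ. Long holds add another difficulty, because hot PNIPAM can go on aggregating for hours in salt.

Please budget for the additional run. Read at 25 °C, heat without stopping to 60 °C at an agreed rate of at least 10 °C/min, wait about 30 seconds and take five readings promptly. Include a water control at the same concentration. Use the stepped scan only to locate the transition, and give every hot diameter with the achieved heating rate, the medium and the time since heating.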